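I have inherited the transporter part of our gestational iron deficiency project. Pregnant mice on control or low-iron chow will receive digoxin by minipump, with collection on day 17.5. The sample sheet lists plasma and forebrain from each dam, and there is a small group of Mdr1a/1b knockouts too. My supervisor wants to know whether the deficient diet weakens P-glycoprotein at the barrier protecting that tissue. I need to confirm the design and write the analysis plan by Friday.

The tissue on the sample sheet is the dam's own brain, and that settles the choice of probe. Digoxin in pregnant mice would worry me if we were measuring passage to the fetus. Placental P-gp is sandwiched between two syncytial layers, and slim drugs that cross membranes poorly are thought to get around it through gap junctions. For that question I would want paclitaxel. Brain capillaries have one endothelial layer, with P-gp facing the blood, and offer no such route. Digoxin stays.

First I will check the room for a signal. Losing P-gp altogether raises the brain-to-plasma digoxin ratio roughly fortyfold. Calling that R, and the remaining fraction of activity a, the expected fold change is R/[1 + a(R − 1)]. Losing half the activity should nearly double the ratio, so I can set group sizes from that and our usual scatter.

Next I will verify in pilot animals that the ratio has levelled off by collection time. The assay must also quantify the low brain concentrations expected in controls, so I will prepare standards in brain homogenate.

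At collection I will take plasma and brain together, at the same gestational age in all groups, and correct for blood left in the tissue. I will check plasma binding in both diet groups, although digoxin binds so little that I expect only a minor adjustment.

For the analysis I will divide brain concentration by plasma concentration for each dam, compare the log ratios between diets, and report the fold change with its confidence interval. The knockouts will show what complete loss looks like in our hands.

If the ratio rises, a barrier integrity marker and capillary P-gp abundance will help separate weaker efflux from general leakiness. With an intact barrier, I will interpret the rise as reduced P-gp function. I can approve the digoxin design.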